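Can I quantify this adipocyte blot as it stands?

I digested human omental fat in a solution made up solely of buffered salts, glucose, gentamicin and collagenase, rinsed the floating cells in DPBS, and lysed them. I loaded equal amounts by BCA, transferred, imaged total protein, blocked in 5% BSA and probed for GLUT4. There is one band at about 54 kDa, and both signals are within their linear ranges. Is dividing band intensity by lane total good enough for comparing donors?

Best answer: Yes, subtract background and divide each band by its lane total. That ratio goes wrong when fat cells are isolated in BSA, because washing leaves some behind, padding the protein measurement and sometimes producing a spurious band just above GLUT4. The cure in that case is to drop BSA from the digest onward. Your only BSA was the blocking solution, applied after both the BCA assay and the total protein image. It never ran through the gel and could not inflate either measurement, so carry on with your comparison.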